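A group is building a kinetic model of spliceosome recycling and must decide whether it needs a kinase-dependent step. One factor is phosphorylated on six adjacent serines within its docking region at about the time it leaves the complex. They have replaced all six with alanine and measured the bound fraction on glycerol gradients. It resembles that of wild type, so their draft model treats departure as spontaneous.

At steady state, bound/free = a/(p + u), where a, p and u are effective rate constants for loading, phosphorylation-driven release and unaided release. Alanines lower p but may also loosen binding, raising u. Gradients reflect only the sum, so a normal ratio cannot justify setting p to zero. Isolating p requires removing key sites while sparing the grip. Therefore, run kinase-consensus and overlapping subset mutants beside the complete mutant. Retention of a subset favours keeping the kinase step. Evidence for such compensation is limited, so check binding by salt extraction.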